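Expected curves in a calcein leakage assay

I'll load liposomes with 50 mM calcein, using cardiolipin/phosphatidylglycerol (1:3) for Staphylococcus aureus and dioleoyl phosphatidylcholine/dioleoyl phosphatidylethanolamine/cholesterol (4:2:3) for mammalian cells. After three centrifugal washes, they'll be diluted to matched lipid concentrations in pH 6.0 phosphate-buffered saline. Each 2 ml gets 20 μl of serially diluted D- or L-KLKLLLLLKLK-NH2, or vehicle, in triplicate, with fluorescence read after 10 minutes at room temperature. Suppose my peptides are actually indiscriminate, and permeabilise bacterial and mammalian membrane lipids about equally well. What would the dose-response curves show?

Let's start with what produces the signal. At 50 mM, trapped calcein is largely self-quenched, and it brightens when it escapes into the buffer. It still fluoresces well at pH 6.0, and the washes remove most external dye, so either liposome type can report leakage.

Could the mammalian mimic be so resistant that we see false selectivity? It contains a third cholesterol, which tightens packing, and it lacks the negative charge that attracts these cationic peptides. But its dioleoyl lipids form a fluid bilayer that membrane-lytic peptides and detergents can readily disrupt. To mislead us, it would have to retain dye even when permeabilised, and we have no reason to expect that. If cholesterol or neutrality protected it from our peptides, that would be real lipid selectivity, which we have supposed they lack.

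Next, we should ask whether equal leakage gives equal fluorescence. Matching lipid does not match trapped volume, and anionic and neutral preparations can differ in size, layering and dye loading. Raw plateaus could plausibly differ severalfold, but that mainly rescales the vertical axis without moving the midpoint. We handle it by lysing each preparation with Triton X-100 and expressing release as the signal above vehicle divided by the detergent signal above vehicle.

So we would see both liposome types releasing dye over about the same peptide concentration range. On a logarithmic dose axis, the normalised curves would rise from the vehicle baseline in roughly sigmoidal fashion, with similar half-maximal concentrations and high plateaus if we dose far enough. The D and L curves should also nearly coincide, since bilayer disruption depends little on peptide handedness. The mammalian curve would not stay flat or shift far to the right, so the assay would reveal the lack of selectivity.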